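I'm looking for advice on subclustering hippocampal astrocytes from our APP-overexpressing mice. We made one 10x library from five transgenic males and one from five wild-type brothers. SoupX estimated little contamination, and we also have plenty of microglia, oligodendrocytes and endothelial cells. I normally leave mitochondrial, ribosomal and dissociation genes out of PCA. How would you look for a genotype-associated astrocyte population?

A quick analysis could report a disease population that is really ordinary astrocytes carrying one library's technical signature. Low contamination doesn't rule this out. Cmss1 and Cdk8, both protein-coding, can be raised across a whole library and would pass your filters.

1. While all cell types are still together, compare transgenic with wild type inside each. Mark genes whose log2 fold change is above 1 in every type, or below −1 in every type.
2. Read that list. Retain coordinated biology, such as an interferon response, and treat scattered, unrelated genes as suspects.
3. Extend your exclusions with those suspects plus Cmss1, Cdk8, Gm42418 and Malat1, checking the symbols in your reference. Consider App too, since transgene reads can separate genotypes by themselves.
4. Find 3,000 variable astrocyte genes, subtract the exclusions, and take the best 2,000 into scaling and PCA. Preserve all counts.
5. Repeat without the additions. Their track record is observational, and this shows whether they matter for you. A real population should keep coherent markers in both runs.

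Distrust the same genes in differential expression, and confirm any genotype effect with additional libraries.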